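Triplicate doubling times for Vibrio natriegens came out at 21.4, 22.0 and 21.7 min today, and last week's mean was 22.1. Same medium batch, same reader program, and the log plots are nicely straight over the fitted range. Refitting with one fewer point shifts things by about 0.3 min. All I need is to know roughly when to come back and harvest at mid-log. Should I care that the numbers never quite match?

No, that's very good agreement. Today's mean is 21.7 min, only about 2% below last week's, and your own replicates span 0.6 min. Dropping one point moves the fit almost as much as the difference between weeks, so there's nothing to chase. Call it 22 min and plan around that.

The time to harvest is 22 min multiplied by the number of doublings you need, plus any lag. The number of doublings is log2 of your target OD divided by your starting OD. For example, going from 0.01 to 0.4 takes 5.3 doublings, or just under two hours, while starting at 0.05 takes three doublings, or about 66 min. Over the longer run, using last week's figure instead of today's would change your arrival by about two minutes.

Lag will matter more than that, especially if you start from an overnight culture. The easiest way to include it is to look at today's curves and see how long they took to reach your target, then use the same inoculum age and dilution. Choose a target comfortably inside the straight part of the log plot.

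Come back about 20 min before the predicted time and take a reading. If it's at half your target, you have one doubling left. Have tubes labeled and the centrifuge ready beforehand, because at this pace a ten minute delay gives you nearly 40% more cells. If you're harvesting from flasks, check a little earlier the first time, since better aeration can make V. natriegens grow faster than it does in a plate. Plate and cuvette ODs also differ with path length, so use the same instrument for your starting and target values.

If the timing is awkward, start a second culture at half the inoculum. It will reach the same density about 22 min later and give you a backup if you miss the first.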